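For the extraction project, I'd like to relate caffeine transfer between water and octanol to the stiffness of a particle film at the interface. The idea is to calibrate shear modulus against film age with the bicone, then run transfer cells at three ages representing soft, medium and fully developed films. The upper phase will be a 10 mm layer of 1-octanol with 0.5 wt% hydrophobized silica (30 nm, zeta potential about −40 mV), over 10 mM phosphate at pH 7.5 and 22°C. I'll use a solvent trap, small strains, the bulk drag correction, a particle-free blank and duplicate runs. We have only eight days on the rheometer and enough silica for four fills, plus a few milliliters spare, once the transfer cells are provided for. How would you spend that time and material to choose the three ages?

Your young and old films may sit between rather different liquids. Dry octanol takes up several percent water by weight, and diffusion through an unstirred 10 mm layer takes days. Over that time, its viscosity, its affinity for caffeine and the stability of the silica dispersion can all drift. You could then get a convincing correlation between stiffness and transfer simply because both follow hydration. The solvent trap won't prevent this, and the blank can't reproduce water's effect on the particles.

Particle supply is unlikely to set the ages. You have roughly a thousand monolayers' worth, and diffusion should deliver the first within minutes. Arrival does not ensure attachment, though, because particles at −40 mV face an interface that is probably negative too. Where does all that silica go if water destabilizes it? Single particles barely sink, but aggregates could pile up on the interface, and the bicone would report the pile as a stiffening film. Saturating the liquids first would remove the hydration drift while possibly making this worse.

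I would let the spare suspension decide whether the four fills are worth using. Measure pendant drop tension against clean octanol for independent evidence of adsorption. Alongside that, watch for settling over three days in dry oil, saturated oil and dry oil over buffer, all 10 mm deep in vessels of the cell's material.

Unchanged tension with a growing deposit would mean probable sediment, and I would change the particles before choosing any ages. If tension drops and there is a period free of deposits, calibrate in duplicate and take all three ages from that period, comparing transfer with equally hydrated cells without silica.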